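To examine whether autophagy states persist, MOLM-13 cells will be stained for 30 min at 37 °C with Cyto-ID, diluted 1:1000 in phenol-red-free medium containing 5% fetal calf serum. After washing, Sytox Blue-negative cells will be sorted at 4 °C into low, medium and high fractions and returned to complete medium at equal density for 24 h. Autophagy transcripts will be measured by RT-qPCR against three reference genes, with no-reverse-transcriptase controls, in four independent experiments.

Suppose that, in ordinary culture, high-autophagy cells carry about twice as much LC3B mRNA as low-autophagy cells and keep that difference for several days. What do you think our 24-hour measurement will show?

A difference that lasts several days in ordinary culture should still be present at 24 hours unless staining or sorting disturbs it, so the question is whether either is strong enough to do so.

Dye toxicity deserves consideration because the high fraction carries the most Cyto-ID, and Sytox Blue excludes only cells already permeable at sorting. Delayed injury could induce LC3B or degrade RNA unevenly among the fractions. To create or erase a twofold difference, however, it would have to affect a substantial share of one fraction. If a tenth of its cells were stressed, for example, they would need roughly elevenfold induction to double the average. A 30-minute exposure at the normal live-cell dilution, followed by washing, is unlikely to do this, and retained dye declines through efflux and division. Nothing given suggests unusual sensitivity in MOLM-13 cells.

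Reduced serum, chilling and sorting could also provoke a transcriptional stress response. Yet medium with 5% serum still supplies amino acids and growth factors, the handling is shared by all fractions, and a day in complete medium at equal density allows brief responses to subside. A shared proportional change would leave the ratio intact. An additive response would have to equal the low fraction's entire baseline, and last the full day, merely to reduce the ratio to 1.5.

Finally, Cyto-ID brightness partly reflects cell size and cycle position, so the gates will not separate autophagy states perfectly. This could narrow the contrast somewhat, but the medium fraction absorbs most borderline cells, and the outer fractions should remain distinct.

The 24-hour measurement should therefore show about twice as much normalized LC3B mRNA in the high fraction as in the low fraction, with the medium fraction probably between them. That result would reasonably be read as persistence of the pre-existing difference.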